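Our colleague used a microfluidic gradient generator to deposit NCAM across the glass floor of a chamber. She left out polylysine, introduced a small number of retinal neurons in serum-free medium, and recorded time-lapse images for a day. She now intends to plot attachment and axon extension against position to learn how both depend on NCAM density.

Passivate the floor with polyethylene glycol (PEG) before relating any behavior to NCAM density. Leaving out serum and polylysine does not make glass inert. Neurons apparently condition it with their own proteins, so growth all along the gradient may owe little to NCAM. Experience elsewhere is inconsistent, and she should run an uncoated chamber to gauge the problem.

For the repeat, she should use floors bearing hexagonal gold nanodot fields at several spacings from 30 to 140 nm, with PEG-silane between the dots. A nickel-loaded thiol-nitrilotriacetic acid linker will orient NCAM ectodomain through a His tag at its membrane-proximal end. Binding takes place overnight at 4°C with 1 µg/mL protein in PBS, followed by five washes of 15 minutes.

Position can then be replaced by nominal density, which is 1.155 × 10⁶/d² per µm² with d in nanometers and one protein on each dot. Her movies should show axons staying within the fields and PEG-only regions remaining vacant. If patterned floors are unobtainable, any alternative blocker must first keep an NCAM-free chamber clear of attached cells for the entire recording.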